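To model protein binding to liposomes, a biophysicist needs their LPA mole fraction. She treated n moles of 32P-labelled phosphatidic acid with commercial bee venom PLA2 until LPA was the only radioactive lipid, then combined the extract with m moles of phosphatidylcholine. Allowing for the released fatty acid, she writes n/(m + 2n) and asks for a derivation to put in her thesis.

The label sits on the phosphate, which suspected phosphatase contamination in bee venom PLA2 can remove, leaving invisible monoglyceride.

If all PA becomes LPA and a fraction f is then dephosphorylated, there are n(1 − f) moles of LPA, nf of monoglyceride and n of fatty acid. Ignoring extraction losses, the mole fraction is therefore n(1 − f)/(m + 2n).

To obtain f, separate aqueous phosphate chromatographically, subtract the no-enzyme control's phosphate counts and divide by input counts. If f is appreciable, remake the liposomes with purified LPA, since monoglyceride enters membranes too.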